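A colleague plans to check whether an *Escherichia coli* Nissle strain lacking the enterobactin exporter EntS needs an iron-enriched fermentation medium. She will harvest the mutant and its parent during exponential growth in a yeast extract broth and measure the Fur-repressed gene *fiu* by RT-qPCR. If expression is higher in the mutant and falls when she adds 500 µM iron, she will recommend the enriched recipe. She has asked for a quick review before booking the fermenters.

The plan rests on one gene, and the iron addition does not provide independent confirmation. In *Vibrio cholerae* lacking all six RND pumps and growing exponentially in rich medium, the Fur target *hutA* rises while *irgA*, *tonB1* and *vibF* show no clear change. That rise requires CpxR, the regulator of an envelope stress response. Iron at 500 µM also turns Cpx off in that strain, so it would be expected to lower *hutA* whichever regulator had raised it. An *E. coli* export mutant may or may not share this behaviour, and the following comparisons will tell her whether *fiu* can be trusted.

First, and most important, she should measure several Fur targets in both strains in the actual fermentation broth. Adding *fepA*, *fhuF* and *entC* would do, along with *cpxP* to follow Cpx activity. The same RNA serves for all of them.

Second, she should treat parallel cultures with dipyridyl, starting at about 130 µM for one hour. A flat result in the untreated mutant is informative only if that target rises when iron really is scarce.

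Third, she should assay any elevated target in the parent, the *entS* mutant and a *cpxR* deletion of each. If the difference disappears without *cpxR*, it depends on Cpx. The deletion in the parent shows whether losing CpxR simply shifts the gene's baseline.

If several Fur targets rise together, she has good reason to investigate iron limitation and try the enriched broth. If the others respond to chelator but stay flat in the untreated mutant, and the *fiu* rise needs *cpxR*, she should report Cpx-dependent expression and use the other genes to monitor iron.

My recommendation is to keep the current recipe and run the expanded panel in flasks before she books the fermenters.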